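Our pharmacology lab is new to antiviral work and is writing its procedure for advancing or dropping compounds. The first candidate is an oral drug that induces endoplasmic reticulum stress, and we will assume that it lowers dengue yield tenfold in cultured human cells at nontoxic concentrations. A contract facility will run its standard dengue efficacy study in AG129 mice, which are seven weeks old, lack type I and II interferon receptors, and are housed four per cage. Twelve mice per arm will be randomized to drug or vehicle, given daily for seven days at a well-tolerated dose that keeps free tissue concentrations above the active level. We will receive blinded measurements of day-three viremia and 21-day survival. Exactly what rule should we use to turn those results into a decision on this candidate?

My first instinct is to advance the drug if viremia falls and survival improves, and otherwise drop it. But could a useful drug fail this study?

Underdosing seems unlikely, since free tissue concentrations stay above the active level, and the dose is well tolerated. Randomization and blinding guard against bias, provided each arm spans several cages. Twelve mice per arm should reveal a tenfold fall in viremia unless scatter is large, although they could miss a modest survival benefit.

The mechanism troubles me more. This drug acts on the host. Endoplasmic reticulum stress can restrict virus directly by slowing translation or disturbing protein folding, but it can also amplify interferon production. The cultured cells may have had that signaling intact, whereas AG129 mice cannot respond to type I or II interferon. Dengue also exploits parts of the stress response, so without interferon the net effect might vanish or even reverse. I don't know that this happens, but nothing stated excludes it, so failure would be ambiguous in a way that success would not.

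I would therefore advance the candidate if mean day-three viremia falls at least threefold, with a 95% confidence interval excluding no reduction, and survival is no worse than with vehicle. That threshold is a judgment to fix beforehand. Significantly better survival by log-rank test would also qualify.

Any other result would put it on hold while I repeated the culture assay with and without interferon receptor blockade, confirming that the blockade works. If the drug loses most of its activity, I would call the mouse study uninformative about efficacy and retest in an interferon-competent model. If it retains its activity, I would drop it.

I am confident in this rule, but cannot predict whether the drug will prove to need interferon.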